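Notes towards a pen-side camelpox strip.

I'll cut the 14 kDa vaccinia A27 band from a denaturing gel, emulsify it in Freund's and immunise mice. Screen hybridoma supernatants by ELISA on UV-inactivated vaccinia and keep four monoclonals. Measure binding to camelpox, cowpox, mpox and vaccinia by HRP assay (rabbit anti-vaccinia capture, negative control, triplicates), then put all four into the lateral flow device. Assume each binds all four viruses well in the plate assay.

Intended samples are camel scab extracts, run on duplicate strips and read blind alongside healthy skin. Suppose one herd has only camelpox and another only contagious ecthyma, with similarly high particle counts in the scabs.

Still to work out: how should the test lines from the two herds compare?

The camelpox herd should give clear test lines, while the ecthyma herd should most likely give none, like healthy skin. Control lines should appear throughout.

A27 is well conserved among orthopoxviruses. Although the immunogen is denatured, screening on virions and binding to captured camelpox show that these antibodies recognise the protein on particles. Each particle carries many copies, allowing a sandwich to form, and scabs are rich in virus.

Could the ecthyma scabs react too? That disease is caused by a parapoxvirus, which does have an A27 counterpart, and my plate panel covers only orthopoxviruses. But the counterpart is substantially diverged in sequence, and a line requires both a capture antibody and a labelled antibody to bind it well. Recognising four nearly identical orthopoxvirus proteins gives little reason to expect that, and high particle counts cannot make up for missing epitopes.

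I expect the strip to separate the herds, with the blind ecthyma readings providing the direct check of specificity for these four clones.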